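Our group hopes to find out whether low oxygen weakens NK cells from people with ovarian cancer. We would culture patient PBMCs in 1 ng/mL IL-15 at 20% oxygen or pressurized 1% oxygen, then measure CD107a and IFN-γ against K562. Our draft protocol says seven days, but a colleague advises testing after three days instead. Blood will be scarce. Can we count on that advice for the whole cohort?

Not for patient cells without a small pilot. The advice is established for healthy-donor PBMCs under your culture conditions. There, a day-3 challenge reveals suppression of both markers, while a day-7 challenge gives equal CD107a and higher IFN-γ in hypoxia. Whether patient cells follow the same schedule is not established.

Take a few patients with generous cell yields, and split each sample between both oxygen levels and both harvest days. Run five-hour K562 challenges at the oxygen level of each culture, with unstimulated wells for background subtraction. Examine the corrected values in both arms as well as each patient's hypoxia/normoxia ratio, since a weakening control can make the hypoxic cells appear to improve.

Neither harvest turns CD107a into a measure of killing. Enriched NK cells can degranulate normally after a week of hypoxia and still kill poorly, so that question needs a target-death assay.

If the pilot shows suppression fading by day 7, run the cohort on day 3. If suppression persists, keep your seven-day protocol.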